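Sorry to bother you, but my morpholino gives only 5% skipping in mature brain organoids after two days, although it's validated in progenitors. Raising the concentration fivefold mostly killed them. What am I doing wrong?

My best bet is that two days is too early, with poor delivery adding to it. In mature organoids, skipping can build for weeks, probably because the oligo enters slowly and isn't diluted by cell division. Progenitors take it up fairly easily, whereas in a dense organoid it may reach only the outer cells, so raising the dose kills those before helping the rest.

I'd work through the causes in this order:

- Give it time, especially if the existing mRNA is long-lived. Return to your original tolerated dose, compare single with weekly dosing, and collect on days 7, 14 and 28. The slow rise applies to retinal organoids with Endo-Porter and is less certain in brain, so check that yours climbs.
- If access is limiting, remove residual Matrigel and treat 300 µm slices after a week's recovery. An unmodified morpholino generally needs help getting in, so try 5 to 10 µM with 4 to 6 µM Endo-Porter. For a vivo-morpholino, try 1 to 3 µM alone.
- If skipping shifts the reading frame, nonsense-mediated decay may hide the product. Check whether the full-length transcript falls by qPCR, or whether four to six hours of cycloheximide at 100 µg/ml brings up the skipped band.

Meanwhile, treat intact organoids and dissociated cells from the same batch, with progenitors as a positive control. Good skipping after dissociation points to penetration. Include a control oligo at the same dose to judge toxicity.

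If skipping stays low at four weeks and the dissociated cells also fail, check that mature cells use the same isoform, then try a 2'-MOE phosphorothioate oligo, which neurons take up unaided.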